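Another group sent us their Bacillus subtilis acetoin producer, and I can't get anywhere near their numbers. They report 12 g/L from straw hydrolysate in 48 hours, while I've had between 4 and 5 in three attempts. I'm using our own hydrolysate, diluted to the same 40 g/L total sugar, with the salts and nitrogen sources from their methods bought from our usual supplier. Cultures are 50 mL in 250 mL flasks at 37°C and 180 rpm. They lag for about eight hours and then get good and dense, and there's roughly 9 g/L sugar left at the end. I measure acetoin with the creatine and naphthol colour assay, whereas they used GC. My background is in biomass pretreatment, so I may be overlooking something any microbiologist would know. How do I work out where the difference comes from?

I'd suspect your hydrolysate first, given the lag and leftover sugar, then aeration, then the assay. Run your hydrolysate against matched pure sugars, each at 25, 50 and 100 mL per flask, sampling every 12 hours because Bacillus consumes acetoin once glucose runs out.

If pure sugars restore the titre, overlime or charcoal-treat your hydrolysate and preculture in it at half strength. If the leftover is xylose, which B. subtilis uses poorly, theirs may be richer in glucose. Check 2,3-butanediol by HPLC too, since low oxygen diverts acetoin there. If it's high, use baffles and 220 rpm.

Before any of that, spike acetoin into an old sample and assay several dilutions, as the colour saturates easily. If the gap remains unexplained, swap hydrolysate and supernatants with the other group.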